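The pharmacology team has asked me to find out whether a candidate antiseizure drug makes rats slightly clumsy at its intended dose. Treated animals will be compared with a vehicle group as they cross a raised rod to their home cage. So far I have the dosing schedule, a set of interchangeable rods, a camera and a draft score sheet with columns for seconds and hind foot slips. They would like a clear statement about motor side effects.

That sheet needs a column for how the rat got across. Mildly impaired mice can sometimes crawl about as quickly as healthy ones walk. If rats do likewise, I could wrongly clear this drug. Hugging the rod might even leave fewer chances to slip, though that's only an inference.

I'll start by piloting four diameters with untreated rats, from easy to difficult, since mouse sizes won't transfer. I need the whole range because an effect might emerge only in the middle or only at the narrow end. After two days of training, I'll film three trials on each, widest first, with the abdomen and hind legs in view.

The crucial job is to classify every trial, blind to treatment, under rules written beforehand. Stepping on top with the abdomen clear is walking. Dragging the abdomen or hugging the sides is crawling. Falling, jumping or needing rescue is failing. Walking success is walks over all attempts, with failures left in.

The rat is my unit. For each rod, I'll tabulate treatment against whether the animal walked most trials and run Fisher's exact test, requiring p below 0.05/4. I'll also compare times and hind foot slips over a fixed central stretch, such as 70 cm, listed by style. Dropping the crawls could drop the worst affected rats.

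Heavy or weak animals might crawl too, so I need weights and a hanging test. For independent support, I'll look at short steps, limb coordination and rhythm on a horizontal ladder. Rhythm gets a CV2, the average of 2|b − a|/(a + b) for successive step times a and b.

The masking evidence comes from a single mouse line, and results vary among labs, so I'll check whether our rats' crawls and walks take similar times on the same rod. Extra crawling at unchanged speed would suggest a side effect. If everyone walks, I can lean on times and slips. I'll write "no impairment detected" only if style, failures, slips and times all look alike on challenging rods.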